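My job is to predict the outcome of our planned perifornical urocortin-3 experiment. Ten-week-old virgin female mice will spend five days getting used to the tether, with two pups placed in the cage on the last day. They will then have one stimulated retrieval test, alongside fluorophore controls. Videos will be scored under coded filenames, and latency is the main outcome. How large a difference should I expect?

Observer bias is the obvious worry, but the coded files keep the scorer from knowing the groups.

What catches my attention is that the warm-up contains the real task. An animal doesn't distinguish preparation from data collection. It can learn during either, and something easy to disrupt on first acquaintance may be much firmer the next time.

So our nominal first test is really a second meeting with pups, and the true first happens without stimulation. For these neurons, that much exposure can be enough to leave a virgin parental even when the laser comes on, probably because she has acquired the behaviour. I expect a small difference, possibly none, which we might misread as an ineffective manipulation. The evidence is too slight for me to put a number on it.

I'll ask that all five habituation days be free of pups. The females should first encounter them under stimulation, then without it, then under it again, one day apart, with controls receiving exactly the same sessions and light. Each test will last five minutes from first snout contact, ending immediately if a pup is bitten. One stimulated test wouldn't be enough, since the groups may look alike at first. With ON, OFF, ON, my prediction is that controls get steadily quicker, while the opsin females slow down in the second ON session.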